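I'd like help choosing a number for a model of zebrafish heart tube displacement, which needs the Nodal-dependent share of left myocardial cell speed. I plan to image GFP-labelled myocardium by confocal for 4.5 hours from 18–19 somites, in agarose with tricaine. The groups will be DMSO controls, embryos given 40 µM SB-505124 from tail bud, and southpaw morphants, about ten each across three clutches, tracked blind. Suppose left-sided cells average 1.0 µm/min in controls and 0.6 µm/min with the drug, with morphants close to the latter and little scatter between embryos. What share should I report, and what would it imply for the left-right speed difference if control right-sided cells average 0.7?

A left myocardial cell normally receives Southpaw from the neighbouring lateral plate mesoderm before and during cardiac cone formation. In a treated embryo, its receptors are inhibited from tail bud, so it reaches the microscope without having received that signal.

Mounting could change this, because SB-505124 is reversible and would diffuse away in drug-free agarose. The cell could then regain receptor activity during the recording, making the Nodal share look too small. To speed up, however, it would need ligand and time for a transcriptional response. Southpaw sustains its own expression, so early inhibition should have largely removed the source. Morphant cells, whose block cannot wash out, also move at about the same speed. This argues against both substantial recovery and off-target slowing by the drug, although keeping inhibitor in the mount is sensible.

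The cell also spends 4.5 hours in an anaesthetised, embedded embryo. Tricaine can weaken the heartbeat, but most of this migration precedes effective pumping, and controls experience the same conditions. Little distortion of the ratio is expected.

The share to report is therefore (1.0 − 0.6)/1.0, or about 40% of left-sided speed, equivalent to 0.4 µm/min. This is enough to account for the whole control left-right difference of 0.3 µm/min, so Nodal loss should essentially abolish the left-sided advantage. It does not establish a reversal, since right-sided cells may also slow slightly from 0.7 to about 0.6. Their speed in the treated embryos should set the model's right-sided baseline.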